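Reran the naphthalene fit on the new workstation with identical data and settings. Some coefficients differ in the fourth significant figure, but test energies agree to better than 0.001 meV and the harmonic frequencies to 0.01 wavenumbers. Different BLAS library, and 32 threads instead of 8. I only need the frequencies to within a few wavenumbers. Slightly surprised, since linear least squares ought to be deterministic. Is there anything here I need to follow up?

No, there's nothing to follow up. Your frequencies agree at least a hundred times more closely than you need, so carry on with either fit.

Linear least squares is deterministic in exact arithmetic, but floating-point results depend on the order in which numbers are added, and changing the BLAS library or thread count changes that order. Those rounding differences reach the fourth significant figure because fits like this are usually ill-conditioned. Some basis functions are nearly redundant, so their coefficients can trade off against each other while leaving the predictions almost untouched. Comparing energies and frequencies, as you did, is the right test.

For your records, keep the coefficient file behind any numbers you report, along with the library versions and thread count. If you ever want bitwise identical reruns, you'll generally need the same hardware, libraries and threading, with a single thread being the safest choice.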